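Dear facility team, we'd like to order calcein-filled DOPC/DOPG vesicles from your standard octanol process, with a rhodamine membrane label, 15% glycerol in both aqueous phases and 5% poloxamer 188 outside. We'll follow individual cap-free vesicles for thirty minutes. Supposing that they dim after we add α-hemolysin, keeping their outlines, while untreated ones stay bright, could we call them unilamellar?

Thank you for the details. Whenever escaping dye is the signal, we ask whether the preparation itself could break the membrane. Concentrated surfactant can do so while oil peels away from a bilayer, perhaps through unequal surface tension.

That concern arises when 5% poloxamer is used without glycerol. Labs get conflicting results there, so for such an order we'd ask you to check a small batch for dye retention, and to try 0.1% w/v if it ruptured. Your solutions contain glycerol, with which 5% is an established working recipe, and you'll be following vesicles that have already shed their oil.

So yes, the usual reading holds. The pore spans one bilayer, and release from a vesicle that keeps its outline, against a bright control, supports unilamellarity. We'll prepare the order as written.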